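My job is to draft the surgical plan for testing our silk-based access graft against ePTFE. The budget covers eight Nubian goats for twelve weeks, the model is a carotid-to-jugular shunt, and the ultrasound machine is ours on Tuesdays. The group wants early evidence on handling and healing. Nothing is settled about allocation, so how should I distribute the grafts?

Each neck offers two sites, which makes pairing tempting. But these sites aren't independent, because they empty the same territory. A system with two exits can usually spare one. If I compromise both, I am betting that the small side channels can carry the load.

The territory here includes the brain. ePTFE provokes stenosis at the venous end, as engineered grafts do, and I have no grounds for exempting silk. Two grafts could narrow both jugulars by around week four, causing brain edema and costing me the goat, along with both late healing specimens. Other groups have had mixed outcomes, so I'll treat this as a hazard to check for, with no dependable rate.

I'll therefore put one graft in each goat and keep the other jugular intact. Four get silk and four get ePTFE, randomly assigned, with two left and two right per material. That suits a feasibility question, and I won't claim a patency difference from it.

Since the protection is reasoned rather than demonstrated, every Tuesday's scan will cover both veins as well as the graft. Head swelling or neurological signs will count as emergencies. If both veins narrow, I'll call the veterinarian that day about the brain and increase the checks, without waiting for graft flow to fall.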